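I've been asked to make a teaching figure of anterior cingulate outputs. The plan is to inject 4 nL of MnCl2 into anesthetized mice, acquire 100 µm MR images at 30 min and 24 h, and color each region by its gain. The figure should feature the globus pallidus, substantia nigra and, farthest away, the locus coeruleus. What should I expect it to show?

What bothers me is the long stretch with no observations after a one-off trigger. Anything that builds and drains away within such a gap leaves little trace at the end. Boxes of insect larvae pose this problem: one moist feed can heat itself fiercely midway through rearing, yet be about as warm as the others at harvest.

My harvest is the 24 h image. I'd like to think the brainstem needs that long, but at roughly 5 mm/h, the optic nerve figure, manganese would cover 8 mm in under two hours. The injection site is nearly empty by the next day, so clearance probably overtakes supply in some targets. My figure would make those look like minor outputs.

I can't get their identities from distance. It's a particular fact of this circuit that the locus coeruleus is enhanced at 6 h and fading by 24 h, while the closer pallidum and nigra continue to brighten, perhaps supplied through relays. I'll request a pre-injection scan and a 6 h scan, then draw separate 6 h and 24 h panels, both referenced to 30 min. I'll label neither as the peak, since two delayed scans can't locate it.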